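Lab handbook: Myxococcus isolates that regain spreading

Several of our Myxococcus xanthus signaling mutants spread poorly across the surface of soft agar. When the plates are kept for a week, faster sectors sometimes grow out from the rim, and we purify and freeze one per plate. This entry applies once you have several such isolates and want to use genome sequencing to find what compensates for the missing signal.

1. Take independent wild-type colonies through the same week on identical plates, and purify their rims. This matters most, because expansion can select faster variants of healthy cells too. A gene mutated in every sector may simply improve spreading on agar.

2. Sequence your isolates, at least two wild-type rim isolates and both unselected parents. The parents let you subtract inherited variants, but only the rim controls reveal adaptation to the plate.

3. Compare new mutations, including large deletions, gene by gene, because exact changes may differ. Mark genes hit in both backgrounds as probable plate adaptations.

4. Sort the remainder by operon and pathway, favoring changes that would offset the signaling defect. Suppressors can each hit a different gene and so rank last in a simple tally.

5. Rebuild the candidate and the adaptation, alone and combined, in the unselected mutant, and put the adaptation into wild type. Score early, before new sectors form. Support for this procedure is limited and comes from another organism, so these strains must decide what each mutation contributes.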